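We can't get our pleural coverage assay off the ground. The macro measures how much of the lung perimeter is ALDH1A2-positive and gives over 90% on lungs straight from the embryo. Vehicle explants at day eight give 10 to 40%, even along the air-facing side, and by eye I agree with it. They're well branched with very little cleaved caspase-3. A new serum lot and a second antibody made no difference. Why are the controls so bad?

Your controls are probably fine. In embryonic lungs cultured for about a week at an air-liquid interface, ALDH1A2 and WT1 can both stop reliably outlining the mesothelium, even on the air-facing side. Low staining alone doesn't mean damage or cell loss, so record day-eight coverage as not assessable for now.

Start with spare day-eight sections, staining uncultured E14.5 lung alongside. A crisp outline only in the uncultured lung points to a culture effect. Then stain days 0, 2, 4 and 8 for ALDH1A2, WT1 and podoplanin:

- If podoplanin consistently outlines controls, it may serve instead, once validated against a mesothelial lineage label.
- If all three fade, you need that label to tell whether cells have gone or changed. Lower serum or a TGF-beta inhibitor (SB431542, 5 to 10 µM, which also affects branching) is only worth trying if they're turning mesenchymal.
- If the surface looks torn by day two, suspect handling or drying. Transfer by wide-bore pipette and keep a thin film of medium over the lungs.

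Use the latest day when blinded controls still reach about 80%, or uncultured lungs if none does.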